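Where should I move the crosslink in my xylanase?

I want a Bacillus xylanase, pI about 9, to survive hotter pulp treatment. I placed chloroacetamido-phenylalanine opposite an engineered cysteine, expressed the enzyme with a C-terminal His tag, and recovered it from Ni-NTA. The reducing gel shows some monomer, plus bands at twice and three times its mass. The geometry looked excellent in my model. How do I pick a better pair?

Retest this pair without the tag first. With this electrophile, His tagging and nickel purification can yield linked chains even when the site is good, so your gel cannot yet condemn the geometry.

Insert a TAA stop ahead of the histidines. Cleaving them after purification may be too late, because chains that have already joined will stay joined.

Your pI suits cation exchange. If the enzyme tolerates it, lyse in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, bind to SP Sepharose, and run a gradient to 500 mM NaCl. Inspect the fractions for amber-truncated chains, which the tag used to exclude. Concentrate the full-length material and leave it overnight near pH 8.5 to encourage closure.

Now repeat the gel beside the unstapled enzyme and look for a 36 Da loss by intact mass. Measure melting temperature and xylan hydrolysis too, since closure guarantees neither stability nor activity.

The evidence for this advice is limited to myoglobin, and the mechanism is unknown. Running your old preparation in the next lane will show whether it applies to you.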